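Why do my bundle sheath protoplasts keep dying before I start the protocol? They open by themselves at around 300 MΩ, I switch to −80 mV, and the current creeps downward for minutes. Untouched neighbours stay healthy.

Most likely it's the switch to −80 mV. In Arabidopsis leaf protoplasts that open before a gigaseal, a negative hold often makes inward current grow until the cell is lost. Healthy neighbours also point towards the patching or the pipette solution.

I'd work through these in order:

1. Set the command to 0 mV before contact and stay there. When the cell opens, release all pressure and wait, as the current usually declines and stabilises within ten minutes. Check input resistance and access with small steps, since even a poor seal passes little current near zero. Visit negative voltages only in steps of about a second, with 20 to 30 seconds at 0 mV between sweeps. Potassium channels stay open at this hold, so leave leak subtraction off.

2. Help the seal along. Use minimal positive pressure, release it on contact and wait before applying any suction. Try smaller, polished tips of about 8 to 10 MΩ, seal with 10 mM calcium in the bath, and stop sucking as soon as resistance climbs.

3. Check for swelling and calcium loading. Only the patched cell sees your internal, so measure both osmolalities. If the cell swells, reduce the pipette mannitol by 20 to 30 mM. Include about 5 mM EGTA and 2 mM fresh MgATP, and replace most chloride with gluconate, since calcium-activated anion efflux also appears as growing inward current.

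The 0 mV hold may not rescue every preparation, so hold three cells there and three at −80 mV, following their diameter and running a short ramp every 30 seconds. Survival only near zero implicates the hold. After junction potential correction, a growing linear current reversing near zero indicates leak, whereas reversal near a distinct potassium or chloride equilibrium potential suggests channels. Swelling at both voltages implicates the internal or residual pipette pressure.

If they still die, shorten the digestion by about a quarter or halve any pectolyase, because normal-looking protoplasts can have fragile membranes. Perforated patch is a useful fallback if cells seal properly but still die during dialysis.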